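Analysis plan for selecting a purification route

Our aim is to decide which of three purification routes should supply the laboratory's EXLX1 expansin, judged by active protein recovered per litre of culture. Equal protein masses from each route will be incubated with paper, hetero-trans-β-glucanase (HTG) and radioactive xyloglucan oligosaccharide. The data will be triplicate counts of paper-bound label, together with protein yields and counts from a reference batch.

Routes will be ranked only after the assay distinguishes reference expansin from buffer. At HTG's preferred pH of 5.5, stimulation is so slight that rankings would reflect noise. We expect most at 4.5 and some at 6 and 6.8, but evidence is sparse, so we will test all four. The highest consistent expansin-to-buffer ratio of blank-subtracted counts, with ample signal, will determine the pH. Bovine serum albumin at 0.33 mg/ml will mask nonspecific protein effects while preserving true stimulation. Relative activities, read from a concurrent reference dose curve, will then be multiplied by yield.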